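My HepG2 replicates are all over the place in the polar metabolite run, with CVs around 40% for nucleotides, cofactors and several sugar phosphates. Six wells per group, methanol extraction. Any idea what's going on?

My best bet is inconsistent quenching during harvest, because those compounds turn over in seconds and methanol alone doesn't always stop the enzymes. To narrow it down, inject one pooled extract five or six times, and check whether each well's metabolites move together.

- If the pool is tight (under about 15%) but wells low in ATP are high in AMP, it's the quench. Handle one plate at a time, rinse for under five seconds, and immediately add cold 40:40:20 acetonitrile, methanol and water with 0.1 M formic acid. Use 500 µL per six-well well, scrape, and neutralize within three minutes with 44 µL of 15% ammonium bicarbonate. Run promptly without drying.
- If the pool also scatters, it's the LC-MS. Phosphates stick to steel, so look for tailing and drift with injection order. Condition with several matrix injections, and try 5 µM medronic acid in the mobile phase or an inert column. If peaks are simply weak, extract more cells.
- If everything rises and falls together, including amino acids, it's cell number or recovery. HepG2 cells clump, so disperse them well before seeding, harvest at 70 to 80% confluence and normalize to pellet protein.

Try six untreated wells before repeating the experiment, with a medium change two hours before harvest. If scatter persists, add labeled internal standards to the extraction solvent.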